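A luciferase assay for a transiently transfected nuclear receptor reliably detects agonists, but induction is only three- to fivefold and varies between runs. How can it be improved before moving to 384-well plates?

Lowering the background is usually the biggest gain. Use one lot of charcoal-stripped serum, with phenol red-free medium for estrogen receptors, and titrate the receptor plasmid down, trying receptor to reporter ratios of 1:5 to 1:50, since excess receptor raises basal activity.

To reduce variation, transfect in bulk and freeze assay-ready aliquots. Treat for 18 to 24 hours at constant DMSO, with a reference agonist on every plate, and check that any Renilla control doesn't respond to ligand.

If induction stays low, try a Gal4 fusion of the ligand-binding domain with a UAS reporter. A stable line is better for large screens needing the full-length receptor. Move to 384 wells once Z′ exceeds 0.5 on three separate days, as even fivefold is enough with tight replicates.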